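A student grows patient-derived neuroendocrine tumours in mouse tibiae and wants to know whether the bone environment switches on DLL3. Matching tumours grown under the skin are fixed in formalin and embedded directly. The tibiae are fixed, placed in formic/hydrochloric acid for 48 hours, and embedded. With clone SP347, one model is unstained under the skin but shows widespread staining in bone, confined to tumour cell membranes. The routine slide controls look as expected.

Question 1. Has bone induced DLL3?

Answer. These slides cannot tell us, because growth site and processing changed together. Prolonged strong acid can make negative cells stain at the membrane, while authentic expression is usually granular and cytoplasmic. The tibial result is "indeterminate, possible decalcification artefact". It is not negative, because acid may also have removed true signal.

Question 2. Why don't the controls settle it?

Answer. They never entered the acid. The revealing control is known negative material given the same 48 hours. This check matters because the artefact is known only from limited cell-line work.

Question 3. What should the student do next?

Answer. She should stain undecalcified tumour from the tibial lesions or validate a gentler process, such as formic acid/sodium formate at pH 2.2. Validation means processing negative, low-expressing and higher-expressing material in replicate at her actual exposure times, against matched material given only 24 hours of neutral buffered formalin. With two readers scoring, negatives must stay negative, low expressers must remain detectable, localisation must hold, and score shifts must be comparable to replicate and reader variation.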